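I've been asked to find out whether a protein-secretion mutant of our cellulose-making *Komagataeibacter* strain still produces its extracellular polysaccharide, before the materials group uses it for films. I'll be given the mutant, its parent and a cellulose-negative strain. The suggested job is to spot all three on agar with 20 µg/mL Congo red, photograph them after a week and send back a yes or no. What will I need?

Above all, I need dye-free plates, or I could call a struggling strain a poor producer. Congo red at 20–30 µg/mL inhibits *Myxococcus xanthus* ΔmrtX more than its parent, despite other stains finding no exopolysaccharide defect. That is one mutant in another species, so here it is something to check for.

I'll spot matched suspensions on our usual medium with no dye, with Congo red and with calcofluor white, starting at 50 µg/mL. Growth has to be comparable before I read color or ultraviolet fluorescence.

I'll also plate 10 µL of tenfold dilutions from replicate parent and mutant cultures, divide counts on Congo red by counts without it, and compare colony sizes. Inhibition of either strain beyond replicate scatter rules that dye out.

Can I count on calcofluor white instead? No, it isn't proven less inhibitory or more accurate. If it hampers growth, I'll try less and see whether my controls still look different.

I'll base my answer only on a stain that leaves growth intact and separates the two controls.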